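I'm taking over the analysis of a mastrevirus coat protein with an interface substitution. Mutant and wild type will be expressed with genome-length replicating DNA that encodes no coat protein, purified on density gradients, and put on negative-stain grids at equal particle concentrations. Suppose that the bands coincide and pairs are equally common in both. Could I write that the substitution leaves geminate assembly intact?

People will ask whether unequal loading distorts the counts, but the concentrations will be matched.

What bothers me is the leap from how an object looks to what it is. Any other route to that appearance adds to the total. In bone grafts, empty circles get recorded as fat cells even though they can prove negative for fat, probably being remnants of the gel used for implantation.

My empty circle is the pair, and the other route to it is two isometric shells sitting together as a double. Begomovirus proteins that can't build the geminate interface can make doubles freely with full-length DNA, while banding like wild type. Doubles occur in other genera too, though I don't know how this mutant behaves. I could be declaring an interface sound when it never forms.

That outcome would justify only the words "paired particles". No stain for composition will separate the two kinds, so I'll classify junctions blind, against criteria fixed on wild type, and reserve "geminate" for a straight, full-width dividing line. If the control has those and the mutant has only rounded doubles and singles, the interface is disrupted. I'll write that the substitution is tolerated only if straight junctions appear at wild-type frequency.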